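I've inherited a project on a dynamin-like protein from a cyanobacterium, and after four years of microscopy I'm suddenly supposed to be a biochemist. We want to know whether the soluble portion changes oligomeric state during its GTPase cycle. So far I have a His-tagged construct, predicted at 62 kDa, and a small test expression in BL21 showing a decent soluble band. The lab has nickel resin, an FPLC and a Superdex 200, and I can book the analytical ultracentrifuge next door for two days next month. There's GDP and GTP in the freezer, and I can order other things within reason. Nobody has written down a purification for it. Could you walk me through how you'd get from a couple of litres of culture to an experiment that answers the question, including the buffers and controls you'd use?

I'd compare nucleotide states by gel filtration, then sedimentation velocity. Order GMPPNP, aluminium chloride, sodium fluoride and a malachite green kit.

1. Induce at OD600 0.6 with 0.2 mM IPTG overnight at 18 °C.
2. Sonicate cold in 50 mM HEPES pH 7.5, 400 mM NaCl, 20 mM imidazole and 0.5 mM TCEP. Spin at 30,000 g for 30 minutes.
3. Bind to 3 mL nickel resin, wash with 40 mM imidazole and elute with 300 mM.
4. Gel filter in 20 mM HEPES pH 7.5, 150 mM KCl, 5 mM magnesium chloride and 0.5 mM TCEP. An A260/A280 near 0.6 suggests no retained nucleotide. If it's higher or the protein is already dimeric, check a denatured aliquot by HPLC, since host nucleotide can preserve dimers and mask assembly. If nucleotide is present, try 1 M NaCl in steps 2 and 3, then overnight dialysis in 800 mM, all magnesium-free to encourage release. This may not suit your protein, so recheck nucleotide and stability.
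5. Confirm GTP hydrolysis against no-protein and P-loop lysine-to-alanine controls.
6. Incubate 20 µM protein for 30 minutes at room temperature alone or with 1 mM GDP, GMPPNP, or GDP plus 1 mM aluminium chloride and 10 mM fluoride (the transition-state mimic). Include aluminium fluoride without GDP as a control, then gel filter each.
7. Centrifuge those conditions at 5 and 20 µM, 42,000 rpm and 20 °C. Use interference optics with exactly matched buffers, because nucleotide swamps A280.

Expect monomer around 3.5 to 4 S, and compare fitted masses, since shape changes also shift peaks. If nothing changes, try liposome co-sedimentation, as assembly may require membranes.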